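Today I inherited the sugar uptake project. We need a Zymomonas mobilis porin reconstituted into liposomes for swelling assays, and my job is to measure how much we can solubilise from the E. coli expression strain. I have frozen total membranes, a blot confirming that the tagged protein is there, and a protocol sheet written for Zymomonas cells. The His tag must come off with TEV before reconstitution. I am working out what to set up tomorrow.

The standard route is to strip away the inner membrane with sarkosyl and solubilise what remains, but that first step can lock a foreign porin in the pellet. I might then report poor folding when my own preparation had caused the loss. A sheet written for Zymomonas cannot tell me how E. coli membranes will behave.

I will set up four equal aliquots. Two get sarkosyl first and two do not. One of each pair then receives 1% SB3-14, and the other receives 5% Elugent. They will rotate overnight in the cold room before a one-hour spin at 100,000 × g. I will load the same proportion of each wash, extract and pellet for blotting.

Little is known about how widely this problem occurs, so I am happy to keep sarkosyl if recovery holds up. Otherwise I will extract total membranes and rely on the columns for purity.

SB3-14 can stop TEV working, so trial digests come before my final choice. Before making liposomes, I will check the purified porin's oligomeric state and whether boiling shifts its band.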